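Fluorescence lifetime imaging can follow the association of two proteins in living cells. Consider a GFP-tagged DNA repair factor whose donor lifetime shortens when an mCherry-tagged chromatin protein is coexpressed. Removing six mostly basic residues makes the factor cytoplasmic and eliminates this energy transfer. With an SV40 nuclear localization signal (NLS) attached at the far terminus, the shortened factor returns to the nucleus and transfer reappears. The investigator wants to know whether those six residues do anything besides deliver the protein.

The rescue leaves that question open. It removes one basic motif and supplies another, which may take over a binding function as well as import. Attachment at the far terminus is no protection, since a flexible chain can bring distant segments to the same partner. Replacing all six residues with alanines would also destroy import and require the same ambiguous rescue.

Separate the functions inside the native motif instead.

1. Align the motif with the four-residue core of a classical monopartite NLS. Importin depends on basic residues at positions one, two and four, and least on position three. For a bipartite or nonclassical signal, first establish which positions import can spare.
2. In the full-length factor, change only position three, adding no extra NLS. Make an alanine version and a milder substitution. If a nuclear paralog associates poorly with the chromatin protein, borrow its third residue.
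3. Confirm by imaging that each mutant remains nuclear.
4. Measure donor lifetimes alongside wild type, the deletion and donor-only controls, keeping acceptor levels comparable among the pairs. Because transfer also depends on fluorophore geometry, check any loss by co-immunoprecipitation.
5. If you have such a paralog, convert its own NLS into the factor's motif, verify unchanged localization, and test for a gain. Try every candidate site, because an adjacent folded domain may block access. A gain strengthens the case, whereas failure says little.

The decisive result is a mutant that stays nuclear but loses association. It implicates the motif beyond import despite the rescue. Retained association shows only that position three tolerates those changes, since the basic residues could serve both functions.

The approach rests on qualitative co-immunoprecipitation of one overexpressed pair, and substitution by the added signal remains untested. How often rescue misleads is unknown. Flanking regions may contribute, and direct contact and importance in the organism require separate experiments.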